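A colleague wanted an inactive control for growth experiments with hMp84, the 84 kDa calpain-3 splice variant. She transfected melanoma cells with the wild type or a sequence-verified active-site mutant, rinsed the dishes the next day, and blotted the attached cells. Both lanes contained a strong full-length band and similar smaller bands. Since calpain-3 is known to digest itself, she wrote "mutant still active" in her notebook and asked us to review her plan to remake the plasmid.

Her wild type retains plenty of full-length protein, which already suggests that it is processed differently from the rapidly autolyzing muscle isoform. She should keep the plasmid. Mutating the active site removes only self-cleavage and leaves the sites that cellular proteases can cut. Similar lanes are expected for hMp84 in melanoma cells, although the evidence is qualitative and no responsible protease has been identified.

Her real test is substrate cleavage, supported by cell counts and detachment, which essentially only the wild type should affect.

She should also repeat the blot with empty vector and both constructs at matched times, such as 24, 48 and 72 hours. Floating cells need collecting separately, because rinsing can discard the cells that contain wild-type protein. A parallel sample lysed directly in denaturing buffer will check for breakdown during extraction.

For each lane, she should calculate fragments divided by fragments plus full-length protein. Equal values point to other proteases, a partial fall in the mutant suggests both routes, and any fragment that disappears depends on the construct's activity.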